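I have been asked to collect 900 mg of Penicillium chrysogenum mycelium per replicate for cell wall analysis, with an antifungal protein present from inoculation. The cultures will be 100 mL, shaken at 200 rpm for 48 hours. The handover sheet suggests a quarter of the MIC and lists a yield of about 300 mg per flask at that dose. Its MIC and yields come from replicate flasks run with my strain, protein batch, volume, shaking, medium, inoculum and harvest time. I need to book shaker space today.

I will use the suggested quarter MIC and book three treated flasks per replicate, plus untreated controls. A fraction of the MIC becomes unreliable when it is carried from static microplates into strongly shaken cultures, where even a sixtieth can prevent growth from spores. My numbers were measured in the very conditions I will use, so there is no change of format and no reason for another dilution series. Dividing 900 mg by 300 mg gives three flasks, and I will weigh the harvests as usual.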